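Dear colleague,

Carbon-13 tracing is meant to reveal whether yeast build a nutrient into their own molecules. But in non-growing cells living on formate alone, the label in free metabolites can climb for a day and then fall, probably because starving cells recycle old, unlabeled carbon. Waiting longer understates uptake.

Vaccine researchers face something similar. A monkey can test negative for viral genes months after exposure, yet have immune memory of a protein found only in the challenge virus. It was probably infected and then controlled the infection. In each case, evidence fades while the experimenter waits.

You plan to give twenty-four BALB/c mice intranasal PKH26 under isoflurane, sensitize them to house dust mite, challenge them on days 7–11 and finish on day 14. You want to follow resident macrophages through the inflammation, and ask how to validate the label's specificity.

Your schedule also leaves time for evidence to disappear, with misplaced dye standing where the isotope or virus stood. Dendritic cells can pick up PKH26 during the challenges, possibly by eating labeled cells, and look clean by the end. You would then overrate dye as proof of residency.

You have no equivalent of immune memory to consult afterward, so catch it as it happens. Take three or four labeled, allergen-exposed mice on day 8, and more on day 11 or 12 if you can, with saline and undyed exposed controls. Gate out macrophages by their joint expression of CD64 and MerTK, and examine dendritic cells even when monocytes and granulocytes are negative. Also measure both macrophage compartments early on, and accept labeled interstitial cells as part of your baseline.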